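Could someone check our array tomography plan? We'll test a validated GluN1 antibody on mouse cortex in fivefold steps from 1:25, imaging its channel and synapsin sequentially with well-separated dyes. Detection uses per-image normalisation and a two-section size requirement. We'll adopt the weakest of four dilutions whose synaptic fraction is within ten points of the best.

**Best answer:** Bleed-through is unlikely with those dyes imaged separately.

The trouble is that you correct one measurement by another without knowing how each responds. The result then reflects their relative behaviour. On exon arrays, for example, splicing is scored as exon change minus gene change, and an algorithm that inflates gene changes manufactures apparent splicing.

Your two measurements, synaptic and total puncta, decline at about the same pace, possibly because normalisation retains dim label while the size rule rejects specks. Your criterion could therefore approve 1:3125, where half to nearly nine tenths of the synapses found at 1:25 go undetected.

Change the criterion before running. A fraction that stays flat over this range says little about sensitivity. Calculate detected synapses per volume at a constant cutoff, and dilute only as far as that density holds, typically 1:25 to 1:125 for receptor antibodies. Fraction becomes the main score when you compare different GluN1 antibodies.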